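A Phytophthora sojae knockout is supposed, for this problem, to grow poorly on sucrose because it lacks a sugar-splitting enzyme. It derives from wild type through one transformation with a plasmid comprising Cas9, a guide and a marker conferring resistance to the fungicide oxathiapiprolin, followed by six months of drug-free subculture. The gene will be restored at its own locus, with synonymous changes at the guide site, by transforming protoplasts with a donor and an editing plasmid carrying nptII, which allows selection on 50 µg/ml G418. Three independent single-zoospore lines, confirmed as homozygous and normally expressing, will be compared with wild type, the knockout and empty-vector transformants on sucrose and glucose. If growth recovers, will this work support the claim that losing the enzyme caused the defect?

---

The knockout may still carry its first plasmid, because six months without drug does not guarantee the loss of integrated DNA. If the old marker protected against our new selection, untransformed protoplasts would survive and swamp the repaired ones. But oxathiapiprolin targets an oxysterol-binding protein relative, whereas G418 targets the ribosome, and resistance to the first does not protect against the second. The original plasmid, as described, had no nptII, so our selection should work.

Leftover Cas9 and guide could likewise remain active and cut the gene once we restore it. The synonymous changes at the guide site address that by removing the match while preserving the protein. Such changes can sometimes affect expression, but we are using the native locus and confirming that the lines are homozygous and normally expressing. Any hidden cost to translation would tend to weaken the rescue, so it would hardly explain a recovery.

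Transformation and long subculture can also alter growth through unrelated mutations or silencing. However, our repaired lines descend from that same knockout and inherit its background. If an unrelated change caused the defect, restoring the enzyme should leave it in place. The glucose comparison further separates general sickness from trouble using sucrose, since glucose needs no splitting.

That leaves the chance that protoplast regeneration, G418 exposure or picking single zoospores favors vigorous variants that grow better regardless of the repair. The empty-vector transformants go through transformation and selection too, so a general effect of those steps should appear in them. A lucky clone might mislead us once, but three independent lines all recovering by accident while the controls stay poor is very unlikely. Because zoospores normally have one nucleus, isolating them also removes the ambiguity of mixed nuclei.

So yes, if sucrose growth returns in the repaired lines and stays poor in the knockout and empty-vector controls, we can confidently attribute the defect to losing the enzyme. The work can proceed unchanged.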